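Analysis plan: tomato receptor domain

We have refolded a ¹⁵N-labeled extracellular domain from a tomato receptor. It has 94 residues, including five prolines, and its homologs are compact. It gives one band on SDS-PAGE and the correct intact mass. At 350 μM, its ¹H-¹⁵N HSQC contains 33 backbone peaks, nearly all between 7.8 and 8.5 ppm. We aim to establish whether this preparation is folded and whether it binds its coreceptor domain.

Only 33 of the expected 88 backbone peaks are visible (94 residues minus five prolines minus one). Overlap could explain some of the shortfall, but so could aggregation of a folded domain. Core signals broaden roughly in proportion to particle mass, leaving mainly flexible segments in view. Our gel and mass measurement would normally miss noncovalent aggregates, so further refolding will wait for these steps.

1. We will dilute an aliquot to about 20 μM, record much longer and inspect low contours. Signal-to-noise scales with concentration times the square root of the scan count.
2. We will add CHAPS to the dilute sample in steps up to about 10 mM, at constant pH and temperature. Trying both changes together matters most, and these concentrations may need adjustment.
3. We will count dispersed and total peaks at each step and select the mildest condition approaching 88.
4. If many dispersed peaks emerge, we will keep the preparation as probably folded, although native disulfide pairing will remain unproven. Intense central peaks may reflect residual aggregation, so we will check particle size by light scattering.
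5. If a nearly complete set of sharp peaks stays clustered, we will investigate disulfide scrambling, missing cofactors and construct boundaries.
6. Because CHAPS may impede binding, we will add a slight excess of unlabeled domain to ¹⁵N-labeled coreceptor without detergent. We will measure intensities as well as shifts, since binding to an aggregate can erase peaks.
7. To assess nonspecific sticking, we will include a nonbinding control domain and compare the affinities of receptor constructs with and without our domain.

The evidence for this approach is thin, and how often it helps is unknown. Our own peak counts and particle sizes will show whether it applies here.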